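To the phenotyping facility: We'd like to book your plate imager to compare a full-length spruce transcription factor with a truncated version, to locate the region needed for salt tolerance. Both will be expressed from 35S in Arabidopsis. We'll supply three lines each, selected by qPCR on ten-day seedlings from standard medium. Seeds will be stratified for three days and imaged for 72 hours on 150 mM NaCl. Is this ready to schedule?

Thanks for the details. We noticed that your evidence of expression comes from a different medium and age than the images will. Under stress, plants can transcribe a gene at a different rate or clear its RNA faster, so that evidence may not describe the material on our stage.

If both transcripts sink on salt, both proteins could appear inactive. If only the truncated one does, you could credit the missing region with a function that it doesn't have. We can't predict either outcome, but even strong 35S expression is no assurance against them.

Please add one run before booking. Sow all your available lines and wild type on standard medium and on 150 mM NaCl, stratified as planned, and harvest at least three independent pools per condition at 48–72 hours. Use primers in the region that the constructs share, and references that don't respond to salt. Send us each line's ΔCt on both media, so that the fraction retained can accompany its germination curve. If a construct loses its transcript across independent lines, a negative result for it won't locate anything. Otherwise, choose your three lines per construct for high and similar expression on salt, and we'll schedule those.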